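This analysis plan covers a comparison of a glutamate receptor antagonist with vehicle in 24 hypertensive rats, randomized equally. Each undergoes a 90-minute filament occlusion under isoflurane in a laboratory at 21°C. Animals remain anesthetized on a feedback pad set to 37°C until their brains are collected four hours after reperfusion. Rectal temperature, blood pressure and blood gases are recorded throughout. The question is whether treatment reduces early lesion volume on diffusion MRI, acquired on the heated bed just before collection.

Postoperative cooling arises when rats leave the pad and recover in a cool room while their thermoregulation is still impaired. These animals stay under feedback heating until collection, so they have no unwarmed recovery period. The continuous rectal record covers the whole experiment, and the standard analysis will be used.

1. We will report each group's temperature, blood pressure and blood gases, listing any departures from the preset ranges.
2. An assessor blind to treatment will outline lesions using one diffusion threshold fixed in advance. Volume will be the summed lesion area multiplied by slice spacing.
3. Exclusions for failed occlusion or hemorrhage will be decided before unblinding. All exclusions and deaths will be reported by group.
4. Mean volumes will be compared by a two-sided Welch's t test at the 5% level. We will present the difference, its 95% confidence interval and every animal's value.

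No recovery loggers or temperature correction are required. With records in range, a reduction will be interpreted as early protection at normal body temperature under isoflurane.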